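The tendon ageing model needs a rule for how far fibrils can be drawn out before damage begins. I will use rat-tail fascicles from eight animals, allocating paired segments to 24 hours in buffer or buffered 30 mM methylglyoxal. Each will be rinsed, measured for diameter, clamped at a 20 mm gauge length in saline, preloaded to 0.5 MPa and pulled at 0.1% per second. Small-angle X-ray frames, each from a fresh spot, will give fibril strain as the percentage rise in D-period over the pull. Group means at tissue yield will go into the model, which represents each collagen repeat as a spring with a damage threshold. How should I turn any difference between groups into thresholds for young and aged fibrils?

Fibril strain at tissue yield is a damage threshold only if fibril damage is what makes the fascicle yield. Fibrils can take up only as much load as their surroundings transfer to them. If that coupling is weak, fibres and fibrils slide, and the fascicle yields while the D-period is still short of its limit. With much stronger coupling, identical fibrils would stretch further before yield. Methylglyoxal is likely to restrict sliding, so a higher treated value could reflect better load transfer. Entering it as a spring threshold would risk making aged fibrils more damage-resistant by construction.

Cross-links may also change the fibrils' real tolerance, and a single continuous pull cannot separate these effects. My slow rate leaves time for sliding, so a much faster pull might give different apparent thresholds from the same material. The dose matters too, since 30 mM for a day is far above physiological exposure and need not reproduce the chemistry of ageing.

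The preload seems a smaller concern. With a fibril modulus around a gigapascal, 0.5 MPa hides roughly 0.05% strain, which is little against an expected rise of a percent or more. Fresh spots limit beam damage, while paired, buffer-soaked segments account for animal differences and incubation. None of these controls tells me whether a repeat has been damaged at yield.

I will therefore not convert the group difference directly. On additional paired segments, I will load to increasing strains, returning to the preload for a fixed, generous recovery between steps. Before expressing the onset of damage as a percentage, I need to ask whether treatment could move the value I divide by. Cross-links might alter molecular packing before any load is applied. Reasoning only raises that possibility. It took experimental evidence, still limited, to suggest that heavy methylglyoxal exposure tends to shorten the repeat by a few percent. For illustration, springs starting at 67.5 and 66 nm that both reach 70 nm show strains of about 3.7% and 6.1%. Applying those to one common length would give the treated spring a reach it never had.

The preload frames will show whether my segments have such an offset, so I will compare them within each animal first. If they do, I will enter separate starting periods and use absolute D at yield as each group's provisional threshold, counting it as a lower bound wherever the unloaded pattern recovers fully. The values will be labelled untreated and glycated, since natural ageing may shift the period differently.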